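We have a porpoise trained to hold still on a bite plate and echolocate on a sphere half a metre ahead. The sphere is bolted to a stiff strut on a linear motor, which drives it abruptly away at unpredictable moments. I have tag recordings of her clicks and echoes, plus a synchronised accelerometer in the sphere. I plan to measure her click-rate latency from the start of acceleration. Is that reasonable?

Yes. Acceleration onset misleads when a target is pulled by a slack line, because tightening and rotation reach the sensor well before the echo changes. Time zero then has to come from the range reversal in the animal's echogram. Your sphere is bolted to a stiff strut, so it has no slack to take up and cannot swivel. Its range begins changing as it accelerates. Mark the first acceleration above baseline noise, align the inter-click intervals on that moment, and report when they first change more than expected by chance.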